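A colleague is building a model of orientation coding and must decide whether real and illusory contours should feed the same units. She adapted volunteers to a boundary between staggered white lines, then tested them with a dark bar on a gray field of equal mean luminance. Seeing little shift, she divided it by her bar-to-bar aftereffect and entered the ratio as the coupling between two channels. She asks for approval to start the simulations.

The coupling is not ready to use. Between adaptation and test, the white lines vanished, and such a background change can reduce an aftereffect to almost nothing despite equal luminance. Dividing preserves the problem, since only the bar-to-bar denominator had matching backgrounds. The model could end up with independent channels purely because of the display.

She should collect new data with the bar drawn over unbroken white lines. These should copy the inducers' orientation, width, spacing and luminance, and lie midway between their positions, in the same field and aperture. The same volunteers should also be tested on gray, on short orthogonal lines, and on matching lines that end raggedly before reaching the bar, which checks for intersection effects. Each shift is adapted apparent vertical minus that background's own baseline.

If matching increases transfer, the model needs to allow for context, and the original ratio understates the coupling. She should still expect much less than the bar-to-bar effect. Evidence is too limited to supply a correction factor, so the estimate must come from her own measurements.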